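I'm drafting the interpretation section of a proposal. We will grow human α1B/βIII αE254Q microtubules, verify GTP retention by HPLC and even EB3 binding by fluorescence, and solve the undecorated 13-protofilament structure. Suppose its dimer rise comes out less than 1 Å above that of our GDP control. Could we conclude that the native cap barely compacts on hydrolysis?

Best answer: Your controls ask whether a substitute is in the right general state, while your conclusion needs it to have the right dimensions. The two can part company in a repeating structure, where a tiny defect copied into every unit probably builds into a collective change without spoiling any yes-or-no test.

Pure αE254Q is such a case. It holds GTP and binds EB3 uniformly, yet it grows too fast, nucleates too readily and bends. Its expansion is about 0.8 Å, while pure αE254A, pure αE254N and the best-behaved mimic all lie nearer 1.7 Å. Your result would describe that one mutant, and applying it to the cap would probably understate compaction twofold. An EB3-decorated structure wouldn't expose the problem, since EB3 brings both Q and the better mimic to about 82.9 Å.

To say something about the cap, propose a lattice of roughly one part αE254Q to four parts αE254N, since the conservative mutant is unfaithful by itself. Hold total tubulin at 10 µM with 1 mM GTP, sample 5–30% Q densely, and fit plus-end speed with a saturating exponential. Take the fraction that matches wild type of the same isotypes and grows straight. Validate it on nucleation, persistence length and protofilament number, then solve it undecorated. Expect about 83.2 Å against 81.5 Å for GDP, and present that as an estimate from a mimic.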